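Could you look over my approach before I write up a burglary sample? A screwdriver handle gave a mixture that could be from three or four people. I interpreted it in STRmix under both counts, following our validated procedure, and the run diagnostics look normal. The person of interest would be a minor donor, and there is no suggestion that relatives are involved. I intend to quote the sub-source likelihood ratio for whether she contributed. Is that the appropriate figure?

A real donor belongs to the same mixture component at every locus. A likelihood ratio (LR) for contributing at all should therefore evaluate whole profiles in each position before combining positions.

Trouble arises when a statistic combines loci without tracking position, as MaSTR's Simple LR does. That figure has also been labelled "sub-source", yet with a surplus contributor it tends to exceed 1 for non-contributors. MaSTR users should report its Overall ("sub-sub-source") LR, which does the proper averaging.

Your runs were in STRmix, whose sub-source LR already accounts for contributor order at the whole-profile level. That cause of inflation is absent, so go ahead as you intended.

1. Take the sub-source LR from the three-person and four-person runs.
2. Report according to your validated procedure, and say if the conclusion depends on the count. A minor donor's result can be sensitive to that assumption in any program.
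3. State the propositions and software version, then send the file for routine technical review.

There is no reason to substitute the sub-sub-source figure.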